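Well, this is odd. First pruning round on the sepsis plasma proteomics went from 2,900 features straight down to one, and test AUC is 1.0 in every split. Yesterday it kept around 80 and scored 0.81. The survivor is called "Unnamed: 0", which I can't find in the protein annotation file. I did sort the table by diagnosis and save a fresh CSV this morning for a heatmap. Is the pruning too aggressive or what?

The pruning is fine. "Unnamed: 0" is the name pandas gives a saved row index when reading it back. Because you sorted by diagnosis, that row number almost certainly gives away the label, so the AUC of 1.0 is leakage. Plot it against diagnosis to confirm.

- Reload with `pd.read_csv(path, index_col=0)`, and save with `index=False` in future unless the index holds your sample IDs.
- Build the feature matrix only from IDs in the protein annotation file, so stray metadata can't get in.
- If labels are stored separately, join them by sample ID, since the row order has changed.

Discard today's run and repeat it. Expect roughly 80 proteins and an AUC near 0.81, with some drift because reordered rows change the splits even with the same seed.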